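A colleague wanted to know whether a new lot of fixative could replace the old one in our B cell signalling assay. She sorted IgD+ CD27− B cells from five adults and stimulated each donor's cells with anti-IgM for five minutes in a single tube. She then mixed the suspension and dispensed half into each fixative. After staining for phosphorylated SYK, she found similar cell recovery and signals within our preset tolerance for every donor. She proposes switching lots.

Her comparison is sound, and the sort needs no further validation for this purpose.

The concern with this gate arises when separately sorted groups, such as patients and controls, are compared. It can contain memory cells in proportions that vary with disease, so a signalling difference may reflect which cells were collected. Running the same markers again would not reveal that. One would count receptor mutations for each donor before attributing the difference to naïve cells themselves.

In her experiment, however, both fixatives received cells from the same tube. Whatever memory cells were present went equally into both halves, and fixation left no time for one subset to outgrow another. Her conclusion also concerns the reagent and does not depend on every cell being naïve.

She can finish in the ordinary way:

1. Confirm from the run record that both halves had the same fixation time, permeabilisation, antibody mix and cytometer settings.
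2. Apply the same analysis gates to both halves and tabulate median phosphorylated SYK fluorescence.
3. Divide the new-lot value by the old-lot value for each donor.
4. Average the log ratios, calculate a confidence interval using the five donors as replicates, and convert back to a ratio.
5. Accept the lot if that interval lies within the preset tolerance, and file the result with the recoveries, lot numbers and marker definitions.

I would not request receptor sequencing or a second sort with CD20, CD21 and CD24. Those narrower gates rest on computational testing alone, would waste many cells, and could not make the two halves any better matched.

Labs have had mixed results on how clean the conventional gate is. If this assay is later used to compare clinical groups, its users should check the receptors in their own fractions at that point.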